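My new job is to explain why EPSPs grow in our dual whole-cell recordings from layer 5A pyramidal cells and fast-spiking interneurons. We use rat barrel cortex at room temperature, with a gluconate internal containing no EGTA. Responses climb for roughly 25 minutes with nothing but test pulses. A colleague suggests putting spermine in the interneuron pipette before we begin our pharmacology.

Spermine assumes a postsynaptic cause borrowed from other synapses, yet even the equivalent layer 2/3 connection behaves differently and stays stable. Dialysing the pyramidal cell can itself raise release without any chelator, reducing failures and paired-pulse ratio. I need to locate the change first. I will hold an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Separately, I will keep the pyramidal cell and replace the interneuron. Whichever replacement restarts the growth marks the likely source. I expect the pyramidal cell, though the evidence is thin. If so, baselines start 30 minutes after its break-in.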